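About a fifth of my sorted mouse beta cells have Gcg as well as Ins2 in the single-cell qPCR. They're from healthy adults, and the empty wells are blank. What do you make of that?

My best bet is a small amount of Gcg in otherwise ordinary beta cells. A fifth is far too many for truly bihormonal cells in healthy adult mice, but hormone transcripts are so abundant that preamplified qPCR readily picks up traces. The likeliest source is RNA from alpha cells broken during dissociation, although beta cells can also transcribe a little Gcg themselves. Blank empty wells argue against reagent contamination, but if they received no droplet, they never sampled the fluid around your cells.

The other main candidate is alpha-beta doublets, and your existing data should separate the two. Compare Gcg Cts in the double positives with those of real alpha cells, if you have any. A signal around seven to ten or more cycles later, without Arx, Irx2 or Mafb, suggests carryover or trace expression. Gcg within a couple of cycles of alpha levels, with those markers and a full beta profile, suggests doublets. If you have index data, check whether those events have higher pulse width or scatter.

Next time, dissociate gently, wash twice, filter just before sorting, and keep the cells cold and dilute in buffer with BSA and about 2 mM EDTA. Use a viability dye, tight singlet gates and single-cell mode. Sort some alpha cells as a reference, and spike beads into the suspension so you can sort single beads as controls that carry the same fluid. Testing a little final supernatant is also useful, though it will exaggerate the background. Sorting a hundred events onto a slide gives you a quick doublet count.

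If Gcg remains well above the bead wells in clean singlets, check intact pancreas sections by RNA in situ hybridisation and insulin and glucagon staining before claiming coexpression. Meanwhile, I'd keep cells with trace Gcg as beta cells and exclude those with both full programmes.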